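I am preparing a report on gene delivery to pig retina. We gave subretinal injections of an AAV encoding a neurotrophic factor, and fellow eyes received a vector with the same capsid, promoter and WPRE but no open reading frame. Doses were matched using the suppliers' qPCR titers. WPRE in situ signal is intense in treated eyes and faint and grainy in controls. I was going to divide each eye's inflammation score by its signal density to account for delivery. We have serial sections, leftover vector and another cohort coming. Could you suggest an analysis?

Leave the inflammation scores undivided. A vector without an open reading frame is expected to give weaker, punctate signal even when delivered equally well. Its RNA is probably held in the nucleus or broken down faster, whereas a coding transcript fills the cell. Dividing by density would inflate the control scores and could hide inflammation caused by the treatment. I would proceed as follows.

1. Write into the analysis that faint, grainy control labeling is compatible with equal delivery. Use no shared intensity cutoff, and compare density only among eyes given the same construct.
2. Retiter both stocks by droplet digital PCR, which can differ from qPCR roughly twofold. Use those values to match future doses.
3. Choose a detection threshold using pilot sections and uninjected retina. It must capture isolated grains, because a setting suited to filled cells may miss transduced control cells.
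4. Make spread your main delivery measure. Define the target region, then outline the territory containing labeled cells through the section series. Coverage equals that territory's area within the target divided by total target area. Positive-pixel area would bring back the bias from cell filling.
5. Examine both groups at high magnification with a nuclear counterstain, and record whether cells are dotted or filled.
6. If the report must demonstrate equal delivery numerically, reserve eyes from the next cohort for tissue vector DNA measurement before any degeneration.

Faint grains throughout the target are consistent with a successful injection. Missing or misplaced label calls for checking the surgery and the assay. Do not add control vector just to match brightness, since higher doses can themselves provoke gliosis.

This expectation comes from limited evidence in rat brain, and the threshold, coverage and DNA steps are reasoned precautions that have not been validated. Comparing vector DNA with staining will show whether it holds in your retinas.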